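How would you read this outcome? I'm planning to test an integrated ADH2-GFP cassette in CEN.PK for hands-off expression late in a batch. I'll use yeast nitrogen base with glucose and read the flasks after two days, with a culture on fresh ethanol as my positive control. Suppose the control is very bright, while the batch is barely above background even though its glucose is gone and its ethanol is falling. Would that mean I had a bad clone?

Switch to SSA1 for that two-day batch, and don't spend time picking new clones. The bright control would show that your cassette works. In CEN.PK on minimal medium, ADH2 is strong on fresh ethanol but roughly 30 times weaker when cells consume their own after the diauxic shift. Your control therefore can't predict batch expression.

The result wouldn't tell you why. Spent medium is one possibility, since post-shift cells turn ADH2 on quickly in fresh ethanol medium, but density, growth phase and other culture differences haven't been ruled out.

Follow SSA1, HXT7 and ADH2 fusions through your production medium with a GFP-free control, measuring glucose and ethanol to place the shift. Expect SSA1 to peak at around two days, with some expression on glucose. HXT7 has a modest peak at around one day, so try both if you harvest then.

Stay with ADH2 only if being off on glucose matters more than output. Otherwise, put your real gene behind SSA1 and check its yield at 48 hours.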